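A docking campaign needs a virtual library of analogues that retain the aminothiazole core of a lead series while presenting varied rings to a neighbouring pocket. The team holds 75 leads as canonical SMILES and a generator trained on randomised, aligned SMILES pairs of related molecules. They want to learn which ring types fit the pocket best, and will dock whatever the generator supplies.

Alignment writes two related molecules similarly, often giving them the same opening. Differences then fall later, so a left-to-right learner should copy early and edit late. Canonical order ignores which fragment must survive, and may leave the docking library short of ring variants with intact cores.

It follows that the aminothiazole should lead. Enumerate shuffled SMILES, select one per lead that starts with the core and completes it soonest, and sample generously. Fixing that prefix in the decoder, with growth positions open, adds somewhat more. This mechanism is unproven, so check core retention and known scaffold recall against canonical inputs before docking.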